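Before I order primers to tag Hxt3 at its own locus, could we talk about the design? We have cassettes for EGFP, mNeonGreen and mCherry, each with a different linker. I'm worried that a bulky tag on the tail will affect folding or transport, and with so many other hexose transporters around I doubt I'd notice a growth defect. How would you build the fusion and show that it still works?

I'd put mNeonGreen on the C terminus, keeping the native promoter. C-terminal Hxt3-GFP fusions are widely used, reach the plasma membrane and undergo regulated endocytosis, so the tag is unlikely to cause trouble. Use a flexible, glycine-rich linker of about 8 to 12 residues, extending the cassette's linker through the primer if necessary.

EGFP is better if you plan pulldowns or degradation blots, since anti-GFP reagents don't recognise mNeonGreen. Keep mCherry for two-colour work, as it matures slowly and accumulates brightly in the vacuole.

You're right that the other transporters would hide a defect, so the decisive test is to make the fusion the cell's only route for glucose uptake.

1. Design primers with 45 to 60 bases of homology on either side of the stop codon, omitting the stop and keeping the frame. Check the arms against the other HXT genes, which are very similar.
2. Confirm both junctions by PCR, sequence the fusion and keep two independent clones.
3. Image log-phase cells in 2% glucose. Expect a bright rim, perhaps with some vacuolar signal. A strong perinuclear ring suggests ER retention. Check for full-length protein by blotting, heating samples at 37°C to avoid aggregation.
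4. Express tagged and untagged HXT3 from the native promoter on centromeric plasmids in a hexose transporter null such as EBY.VW4000, alongside empty vector. Grow on maltose, then compare growth rates in 0.2% and 2% glucose. Matching rates are good evidence of function, although claims about kinetics need radiolabelled glucose uptake.
5. Check regulation by shifting your tagged strain from glucose to ethanol, which should send the signal to the vacuole over several hours.

If the fusion underperforms, try a longer linker, then a small epitope for biochemistry. N-terminal tagging is a last resort because it needs scarless editing to preserve the promoter.

Request the null strain now, and add primers to this order for amplifying both alleles with their promoter, so that you test exactly the fusion you image.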